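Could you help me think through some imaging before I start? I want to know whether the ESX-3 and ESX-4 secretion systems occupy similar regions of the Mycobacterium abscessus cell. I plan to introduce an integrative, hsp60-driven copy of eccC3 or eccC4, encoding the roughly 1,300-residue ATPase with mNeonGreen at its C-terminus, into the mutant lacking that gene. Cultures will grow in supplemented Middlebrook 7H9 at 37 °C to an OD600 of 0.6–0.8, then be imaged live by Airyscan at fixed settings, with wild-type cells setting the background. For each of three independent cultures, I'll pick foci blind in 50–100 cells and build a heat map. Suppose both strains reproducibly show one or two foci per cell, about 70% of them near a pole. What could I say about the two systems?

Fluorescent localisation in bacteria was largely developed on rods such as E. coli. It relies on cells being long enough to resolve, background being low and the fusion behaving like the native protein. M. abscessus cells, roughly 1–3 µm long, are large enough for Airyscan to separate poles from midcell, and the wild type accounts for autofluorescence.

The tag could disturb EccC, particularly under hsp60 expression, and misfolded protein can collect at poles. To overturn the result, however, most foci would have to be misplaced. Monomeric mNeonGreen sits at the cytoplasmic end, far from the N-terminal membrane anchor, and no untagged copy competes for assembly. Even reduced secretion need not change position. Polar localisation also fits the known behaviour of mycobacterial ESX-1, so wholesale artefact is the less likely reading, although calling the foci active machines would require rescue of the mutant phenotypes.

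Pooled heat maps also tend to treat the poles as equivalent, whereas mycobacteria have a faster-growing old pole and a slower new one. Two proteins favouring opposite poles could give matching maps. That limits finer interpretation but leaves a polar versus non-polar comparison intact.

The result would support the conclusion that tagged EccC3 and EccC4, and by reasonable inference ESX-3 and ESX-4, occupy similar, predominantly polar regions, forming one or two foci per cell under these growth and expression conditions. It would not establish that they share a pole or interact. Testing for shared sites would require two colours in the same cell.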